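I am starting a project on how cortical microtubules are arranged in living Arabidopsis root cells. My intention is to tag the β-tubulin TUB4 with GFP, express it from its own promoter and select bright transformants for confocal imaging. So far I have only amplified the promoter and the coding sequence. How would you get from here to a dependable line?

Make one substitution before assembling anything: change threonine 166 to alanine, numbering from the tubulin start methionine. With the wild-type sequence, you can expect filaments in shoots and mostly cytosolic fluorescence in roots. Extra transformants are unlikely to solve this, and 35S overexpression reduces growth and survival. T166A strongly improves incorporation in roots, possibly by preventing phosphorylation, though that mechanism is unproven in plants.

Join about 1.5 kb of TUB4 promoter to GFP, followed by the full-length T166A cDNA. Screen around ten independent lines directly in the root cells of interest, ideally beside a wild-type fusion, and choose for sharp filaments over low background. Express labelling as filament crossings per unit length of a line drawn across the cell, and verify the peaks with an independent microtubule label.

Reports of normal growth are only qualitative, so compare root elongation, skewing and cell-file twisting with untransformed plants. Use a second marker before trusting dynamic rates, or if your project turns to NEK6 or tubulin phosphorylation.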